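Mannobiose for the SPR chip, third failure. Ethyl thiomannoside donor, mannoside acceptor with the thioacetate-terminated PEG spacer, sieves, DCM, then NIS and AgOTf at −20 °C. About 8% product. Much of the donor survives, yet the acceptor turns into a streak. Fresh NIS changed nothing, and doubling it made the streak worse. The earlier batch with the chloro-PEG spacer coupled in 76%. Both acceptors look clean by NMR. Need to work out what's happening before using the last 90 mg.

My best bet is that NIS/AgOTf is attacking the thioacetate. The chloro spacer coupled in 76%, the acceptor disappears while the donor survives, and more NIS makes it worse. All of that fits the spacer sulfur consuming the promoter and turning into disulfide and polar oxidation products. Silver could also be helping to cleave the thioester. Either way, none of the last 90 mg goes into these conditions.

I can check this with about 3 mg:

- I'll treat 1 mg portions, without donor, with NIS/AgOTf, AgOTf alone and catalytic TMSOTf, then compare quenched samples by TLC and MS. A streak with the first supports the diagnosis, the second shows whether silver contributes, and the third tests my imidate fallback.
- If I still have the old streak, I'll look for loss of the SAc singlet near 2.3 ppm and for the disulfide mass.

If any chloro-PEG acceptor is left, the safest route is to repeat the 76% coupling and add the sulfur afterward. Potassium thioacetate (3 to 5 equivalents) with catalytic TBAI in DMF at 50 to 60 °C overnight should do it. The two compounds may run together on TLC, so I'll follow it by MS.

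To use the 90 mg, I'll preactivate the donor so the promoter is spent before the acceptor arrives. It may not suit this pair, so I'll pilot it with 10 mg of acceptor:

- To the donor alone in DCM (0.1 M) over sieves at −78 °C, I'll add AgOTf (3 equivalents) in 1:1 ether/DCM, then p-toluenesulfenyl chloride (1.0 equivalent, no excess).
- Once TLC shows no donor, I'll add the acceptor (0.9 equivalent), warm to −20 °C over an hour, and quench with diisopropylethylamine when it's consumed. The product should keep its SAc singlet.

If silver alone damages the acceptor or the pilot fails, I'll switch to the trichloroacetimidate, which needs no thiophile:

- I'll hydrolyze the thiomannoside with NBS in 9:1 acetone/water, purify it, then use trichloroacetonitrile (10 equivalents) and catalytic DBU in DCM.
- I'll trial 10 mg of acceptor with 1.5 equivalents of donor and 0.1 to 0.2 equivalents of TMSOTf in DCM over sieves, from −20 to 0 °C. PEG can buffer the acid, so a stall may just need another small portion.

With either method, if the donor has a 2-O-acyl group, I'll rule out orthoester by NMR before scaling up, since it has the same mass as the product.

Any disulfide formed during final deprotection will still bind to a bare gold chip.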